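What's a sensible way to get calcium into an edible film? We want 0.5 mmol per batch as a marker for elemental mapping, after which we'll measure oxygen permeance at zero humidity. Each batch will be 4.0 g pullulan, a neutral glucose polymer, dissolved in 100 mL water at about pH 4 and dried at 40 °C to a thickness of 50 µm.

Adding a calcium salt to a mildly acidic barrier polymer calls pectin to mind. A salt can shift the pH and so change the number of charged sites available for bridging. In pectin, chloride can give a poorer oxygen barrier than equimolar propionate or acetate, probably because it leaves half the carboxyls protonated. That finding varies between labs, and pectin users should check it themselves.

Such an effect requires acid groups that calcium crosslinks, and pullulan has none. Its film holds together through hydrogen bonding and chain entanglement, and your calcium is only a marker. Ordinary calcium chloride will do. Dissolve 74 mg of the dihydrate in a few milliliters of the batch water, stir it in evenly, and cast as planned.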